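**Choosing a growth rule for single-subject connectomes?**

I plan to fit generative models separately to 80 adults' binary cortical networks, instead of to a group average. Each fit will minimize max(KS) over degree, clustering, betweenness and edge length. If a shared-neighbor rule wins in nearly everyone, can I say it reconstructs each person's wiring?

**Best answer:** That would show only that it matches each person's distributions best. KS distances ignore which region has which value, and good scores with poor placement occur in individual human networks just as in consensus ones. A model can score within the range between people while misplacing hubs and missing over nine in ten long edges within a hemisphere.

For each fit, generate 100 networks with that person's nodes and edge count. Compute the Spearman correlation between generated and real nodal degrees. For edges below 30, 30–90 and above 90 mm, report the fraction of real ones recovered and the fraction of generated ones that are false.

Also fit a distance-only model and one using similarity across 20 random maps, smoothed by five rounds of neighbor averaging. Such features can score as well as biological ones.

Your design already supplies the human benchmark: compute max(KS), Jaccard edge overlap and degree correlation between participants at matched parcellation and density. Put the model's values beside these, and claim reconstruction only where overlap and degree correlation approach them.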